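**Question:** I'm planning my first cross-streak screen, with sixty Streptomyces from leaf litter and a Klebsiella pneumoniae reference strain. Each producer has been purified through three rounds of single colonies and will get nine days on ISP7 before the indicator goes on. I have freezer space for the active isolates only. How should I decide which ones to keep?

**Best answer:** People usually worry about mixed cultures with environmental isolates, but your three rounds of purification address that.

I'd think harder about letting one test permanently eliminate candidates. If its criterion describes only the textbook positive, you lose the unconventional ones, and everything left seems to confirm the textbook. For example, some HIV antibodies reproducibly block part of an infection but never half of it, so the standard 50% cutoff credits them with nothing against those strains.

The conventional criterion for you would be a clear gap beside the producer. Your combination has a known exception: on ISP7, Klebsiella sometimes grows close to Streptomyces and is thinned or missing farther away. This "paradoxical zone" is little studied and unexplained. Selecting by gap would send those active isolates to the autoclave.

Base your decision on the whole streak, and never on a 0 mm gap alone. Adjust the indicator to 0.5 McFarland and swab long, even streaks. Avoid dragging a small loop outward, because its fading inoculum resembles distant inhibition. Prepare replicate producer-free plates of the same medium and age, check that they grow evenly, and use their variation to decide what counts as thinning. Keep isolates that impair growth anywhere, repeating the paradoxical ones with fresh inoculum. Discard only those whose streaks look like the controls all the way along.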